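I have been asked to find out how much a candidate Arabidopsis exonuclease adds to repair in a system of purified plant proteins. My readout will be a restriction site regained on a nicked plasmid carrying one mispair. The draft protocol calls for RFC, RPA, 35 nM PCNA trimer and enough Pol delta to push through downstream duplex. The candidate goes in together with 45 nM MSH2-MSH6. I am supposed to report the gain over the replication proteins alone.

That comparison changes two things at once, and I cannot assume MSH2-MSH6 is neutral. In the budding yeast system, Pol delta makes product by strand displacement, and slightly more Msh2-Msh6 than PCNA removes nearly all of it. Exo1 or Rad27 then restores product. Plant proteins may or may not share this behavior, but if they do, I could subtract away a real activity and discard a good candidate.

I need three tubes without the candidate first. One gets the replication proteins, one also gets 45 nM MSH2-MSH6, and one gets that mixture with PCNA increased to about 250 nM. Signal that falls away in the second and recovers in the third would confirm suppression.

Then I will run the core alone, with MSH2-MSH6, with the candidate, and with both. I will tabulate total cutting and mature product separately, watching for one fragment held back by a flap.

If the pilot shows suppression, my working baseline will be MSH2-MSH6 without the candidate, at the original 35 nM PCNA.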